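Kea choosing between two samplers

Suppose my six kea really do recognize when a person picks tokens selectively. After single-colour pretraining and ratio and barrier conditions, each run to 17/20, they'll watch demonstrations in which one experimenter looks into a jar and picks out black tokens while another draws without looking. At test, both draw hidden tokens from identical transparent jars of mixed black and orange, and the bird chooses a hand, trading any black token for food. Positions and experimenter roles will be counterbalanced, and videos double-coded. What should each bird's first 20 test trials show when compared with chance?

The quantity of interest begins as a bird's knowledge of how each person samples. At test the jars are identical and the tokens hidden, so neither jar composition nor the sight of a token favours a hand. What remains is the sampler. The selective person should deliver black nearly every time, while the blind person delivers it at the jar's proportion, about half the time for an even mix. Pretraining has already established that black is worth having, and the earlier conditions that the birds can choose between closed hands. Recognition therefore has a clear route into choice, with some lost to lapses and side habits.

The choice then becomes food, which could feed back into later trials and teach a simple preference for one person. With an even mix, however, the blind sampler also pays on half the trials, so ten choices of that hand give only about five disappointments. To produce 15 of 20 from an indifferent start, a bird would typically need to switch almost completely by halfway, after only two or three unrewarded choices. That is possible in an individual but an unlikely general explanation, and it would push scores in the predicted direction. It would also show as a rise from chance, whereas recognition should be visible in the opening trials.

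A preference could also carry over from the demonstrations if the selective person simply produced more black tokens. This matters for attributing success to inference, and is handled by having both produce black equally often, with the blind sampler using a black-rich jar. It does not undermine the prediction for birds that really do recognize selectivity.

Each bird should therefore tend to choose the selective experimenter on more than 10 of its 20 trials, starting early. Individual significance requires at least 15 (two-sided binomial p ≈ 0.04), and some competent birds will miss that: a true 75% preference reaches it only about 60% of the time.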